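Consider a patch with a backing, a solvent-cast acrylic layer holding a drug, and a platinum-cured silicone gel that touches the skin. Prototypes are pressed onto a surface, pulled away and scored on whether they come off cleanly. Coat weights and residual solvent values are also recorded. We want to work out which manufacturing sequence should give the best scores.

Peeling loads both faces of the gel, and the weaker bond yields. Cured gel is designed to release from skin and probably releases from acrylic similarly, so laminating it risks leaving it behind. Liquid silicone can wet the acrylic before crosslinking. It follows that we should coat it uncured onto the matrix, then heat, starting at 100 °C for 10 minutes.

Curing now happens against possible catalyst inhibitors, so we require residual solvent below 1% and about 15–20 mg/cm² of silicone, with 10 being marginal. This mechanism is unproven, so confirm clean removal with your materials.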